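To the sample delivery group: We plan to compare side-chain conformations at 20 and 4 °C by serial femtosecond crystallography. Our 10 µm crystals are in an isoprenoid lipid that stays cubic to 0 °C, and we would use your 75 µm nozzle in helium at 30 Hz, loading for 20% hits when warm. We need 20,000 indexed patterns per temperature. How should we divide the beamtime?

Reply: The variable you are studying also acts on the material that carries your sample. Once a soft material leaves an opening, its shape depends on how it flows and breaks, so changing its temperature can change how much of it a probe crosses.

For you, that means the number of crystals met by each pulse. Warm cubic phase breaks off regularly under the pulses, whereas cold material can emerge wider and gather into lumps, probably because it is stiffer. An even split could therefore leave your warm dataset short while the cold one runs past its target.

With the same nozzle, the longer cold path can roughly double the hit rate. A smaller share of hits will index, probably because more contain several crystals, but you should still get more indexed frames per hour. Pencil in nearly two thirds of the time for 20 °C. The evidence is thin, so begin with a short pilot at each temperature, filming the stream with the beam on. Then divide 20,000 by each pilot's indexed frames per collected frame, and allot time in proportion to the answers.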